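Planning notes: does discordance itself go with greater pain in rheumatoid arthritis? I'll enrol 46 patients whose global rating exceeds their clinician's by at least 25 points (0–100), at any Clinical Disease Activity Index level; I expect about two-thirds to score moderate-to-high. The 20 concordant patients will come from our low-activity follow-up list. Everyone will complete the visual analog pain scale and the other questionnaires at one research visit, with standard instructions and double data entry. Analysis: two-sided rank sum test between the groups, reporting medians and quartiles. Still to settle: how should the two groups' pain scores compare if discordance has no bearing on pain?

I need to picture who ends up in each group. About 31 of the 46 discordant patients will have moderate-to-high activity, while essentially all 20 concordant patients will have low activity. Active arthritis hurts regardless of whether patient and clinician agree, so the groups differ in a major cause of pain before discordance enters the picture.

Is that imbalance large enough to matter? As a rough illustration, I might put pain near 20 out of 100 in low activity and 50 in moderate-to-high activity. The discordant group would then average about 40 against 20. With a spread of 20–25 points, these sample sizes would usually detect that gap. Pain would have to be almost unrelated to activity for it to vanish, which is implausible. Standard instructions and double entry cannot remove a difference created at recruitment.

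I also notice that the patient global rating is built into both definitions. It tracks pain closely, so requiring it to exceed the clinician's by 25 points tends to select people in pain. It also contributes to the Clinical Disease Activity Index, where 25 extra points add 2.5 units. That could push some borderline patients over the moderate threshold of 10, though it is unlikely to explain the whole imbalance. It does make the full index an imperfect matching variable.

So even if discordance has no bearing on pain, I expect the discordant group to have a higher median and quartiles, probably with a significant rank sum test. I would recruit concordant patients from the same clinic population across all activity levels, then match or adjust using swollen joint counts and CRP. If recruitment cannot change, comparing the roughly 15 low-activity discordant patients with the 20 controls is fairer, though imprecise. Any remaining association would still partly reflect the overlap between global ratings and pain.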